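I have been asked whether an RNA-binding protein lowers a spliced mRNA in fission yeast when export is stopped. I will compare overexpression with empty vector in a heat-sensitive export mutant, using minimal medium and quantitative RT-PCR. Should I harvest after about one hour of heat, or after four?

Even my control cells get a harsh treatment, and a control with its own effect can swallow the one being sought. In some leukaemia lines, for unknown reasons, an "inactive" control compound kills more cells than the kinase inhibitor it accompanies.

Here, prolonged arrest might drain the mRNA from both cultures, and I would wrongly dismiss the protein. I favour the earlier harvest.

In budding yeast, the nuclear exosome can destroy retained mRNA, and removing its nuclease Rrp6 can restore it. Reports are mixed, and for fission yeast this is only a suspicion. I will follow empty-vector cells from 15 to 120 minutes, with and without Rrp6. If the deletion rescues the transcript, I will use the double mutant, harvesting once old mRNA has mostly decayed but while the control still has ample spliced signal.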